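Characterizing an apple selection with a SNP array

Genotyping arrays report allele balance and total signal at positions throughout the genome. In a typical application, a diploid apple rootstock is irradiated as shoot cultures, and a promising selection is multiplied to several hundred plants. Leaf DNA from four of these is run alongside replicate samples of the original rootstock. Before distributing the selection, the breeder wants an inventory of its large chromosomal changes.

Analyze each plant's array against the original rootstock individually. Plants from one culture can inherit different mixtures of cell lineages, so keeping only calls common to all four can discard even the selection's most widespread deletion. Let adjacent probes provide the corroboration: look for runs where parental heterozygous markers depart from 1/2 and total signal falls. Retain partial shifts and regions found in only one plant. Then assay each region in dozens of plants to measure prevalence, and in roots, stems and leaves to detect chimerism. Demand unanimous calls when choosing single-site identification markers.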